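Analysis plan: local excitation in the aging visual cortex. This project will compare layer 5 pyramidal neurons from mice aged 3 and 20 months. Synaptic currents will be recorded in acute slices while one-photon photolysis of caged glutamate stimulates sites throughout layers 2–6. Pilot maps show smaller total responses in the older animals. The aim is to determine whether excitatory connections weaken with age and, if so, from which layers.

**Primary outcome.** Age groups will be compared on input measured during optical silencing of parvalbumin (PV) interneurons. These cells respond to photolysis first and probably suppress presynaptic excitatory firing. Conventional maps could therefore differ with age through inhibition alone. Voltage clamp cannot restore unfired inputs, GABA-A antagonists induce epileptiform activity, and layer dependence rules out a single correction factor.

**Preparation.** PV-Cre mice will receive Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Because spread is limited to 0.5–1 mm, slices lacking expression across the grid will be excluded. Room-temperature ACSF will contain 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Neurons will be held near −60 mV with cesium gluconate.

**Acquisition.** Initial pulses will be 355 nm, 50 mW and 0.3–0.8 ms, delivered every 5 seconds in pseudorandom order at 100 µm spacing. Every neuron will be mapped with and without full-field 593 nm light, introduced by a yellow-reflecting, UV-passing dichroic from −7 to +60 ms around each pulse. Intensity must abolish evoked spikes in cell-attached recordings of labeled PV cells at both ages.

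**Calculation.** Input per site will equal the summed amplitude of EPSCs with onsets at 3–25 ms, minus (spontaneous rate × mean amplitude × 0.022 s). Earlier onsets will be discarded as direct responses. Silenced-to-control ratios will be reported by layer and age. Normalization will use presynaptic spike counts obtained under the corresponding illumination.

**Quality control.** At about −5 mV, silencing should reduce IPSCs arising at 2–10 ms and largely preserve later ones. EPSC rates remaining elevated beyond roughly 10 ms will be flagged as possibly polysynaptic.

**Interpretation.** An age difference that disappears under silencing will point toward altered inhibition, while one that persists will support weaker excitation. Values are lower bounds, given incomplete expression, other interneurons and severed axons. Prior evidence is sparse and the mechanism inferred, so no effect size will be assumed.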